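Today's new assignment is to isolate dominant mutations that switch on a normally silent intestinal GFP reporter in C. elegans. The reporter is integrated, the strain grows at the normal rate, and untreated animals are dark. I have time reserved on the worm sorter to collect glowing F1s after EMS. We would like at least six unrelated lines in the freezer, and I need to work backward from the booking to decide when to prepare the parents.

An EMS lesion may sit through several rounds of replication before it becomes a mutation. I want those rounds to happen in the parent, so my calendar has to be built around treating L2s. With the usual late L4s or young adults, I risk sorting mosaics that have a mutant gut and nothing to pass on.

That means bleaching on Monday, feeding the starved hatchlings at two on Tuesday afternoon, and starting EMS at ten on Wednesday morning, with cultures at 20°C. They should be about a third of adult length. I must allow extra time for them to mature, and book several sorts to cover the brood.

Having so few germ cells at treatment sounds like a recipe for duplicates. However, a mutation fixed late occupies only a small branch of the germline, so I expect a few siblings per event. I'll keep many parental plates separate through sorting, save several bright worms from each positive one, and credit it with one line.

The case for precisely L2 is weak, so L1 or L3 will do. Nothing gets frozen until I see glowing F2s.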